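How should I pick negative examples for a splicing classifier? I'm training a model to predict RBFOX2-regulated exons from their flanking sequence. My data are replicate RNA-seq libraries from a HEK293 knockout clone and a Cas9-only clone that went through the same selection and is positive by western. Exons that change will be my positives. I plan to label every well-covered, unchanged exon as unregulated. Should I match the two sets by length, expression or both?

Match on both, but first find out how much RBFOX2 your control makes relative to the parental cells, because that determines what your labels mean.

A clone can come through selection positive by western yet far below its parent. Exons that respond to a little protein will still differ from the knockout. Exons that need the normal amount may look identical in both clones and land among your negatives. Your model would then learn to recognize the most sensitive targets and reject other real ones. Neither tight replicates nor cross-validation would warn you, since they inherit the same control.

Here is the order I would work in.

1. Culture parental cells, several control clones and the knockout together. Run one blot with parental lysate at full, half, quarter and eighth strength, include a loading marker, and read each clone against that curve.
2. Sequence the parental cells too. If your control is low, replace it with one near the parental level. The old comparison can still suggest positives, but it cannot establish negatives.
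3. Compute inclusion/(inclusion + skipping), averaging the two inclusion junctions. Require a negative to have a narrow interval around zero difference when the knockout is compared with both the matching control and the parent.
4. Verify several known targets by RT-PCR. One strong responder could just be unusually sensitive.
5. Deplete RBFOX2 acutely in parental cells and remove any negatives that respond. Where the parent differs from both clones, add protein back to the knockout in doses reaching the parental level to distinguish dosage from other clonal changes.
6. Leave unresolved exons unlabeled, then do your matching and train.

Reduced expression in controls is documented from a single cell line, with no known cause or frequency, so yours may be fine. One blot will tell you, and it costs much less than rebuilding the model.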